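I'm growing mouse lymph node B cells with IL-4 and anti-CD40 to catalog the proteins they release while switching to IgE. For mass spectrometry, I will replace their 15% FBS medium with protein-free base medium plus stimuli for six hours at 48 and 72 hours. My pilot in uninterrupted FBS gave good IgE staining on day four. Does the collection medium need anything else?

Yes, put 100 ng/mL corticosterone in it for both collections. Glucocorticoids in FBS help drive IgE switching, and the stimuli alone will not maintain your pilot's IgE level through those breaks. The steroid replaces that support without adding protein to your spectra.

Check the dose on one cell preparation, comparing collections with and without steroid against equally washed, solvent-matched cells kept in FBS. Adjust it until day-four IgE matches the FBS culture. Judge by IgE itself, because IgG1 stays almost normal even when the steroid is missing.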